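# When a binder disrupts p62 oligomers

A nanobody against p62's ubiquitin-binding UBA domain can break up p62 oligomers, even though they assemble through the distant PB1 domain. On size exclusion, p62 then leaves the void and elutes near an assembly-defective PB1 mutant. Anyone expecting only added mass will collect the wrong fractions. How the disruption happens is unknown.

## Consequences for degraders

Recruited p62 must oligomerize to clear soluble cargo, whereas a scaffold such as a mitochondrion partly substitutes for oligomerization. A degrader built from a disruptive nanobody can clear mitochondria and self-oligomerizing cargo yet fail on soluble and even chemically multimerized cargo. Lost p62 assembly is the likely reason, although blocked ubiquitin binding could also explain it.

## Where it applies

This behavior is known for one ubiquitin-competitive nanobody, VHHp62 (6C10), with purified human p62 and in HeLa cells. Another epitope or protein may behave differently, but in general a distant epitope does not guarantee preserved assembly. With any binder to a self-assembling protein, keep every fraction. Check assembly first if a degrader or a conclusion depends on it.

## Procedure

Steps 1 and 2 are a workable assembly check.

1. Incubate 12.5 µM p62 with 0–8 molar equivalents of binder for 2 h at 4 °C. Run 10 µL on a Superdex 200 5/150 column at 0.3 mL/min, alongside binder alone and 50 µM K7A/D69A mutant.
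2. Examine fractions on gels, ruling out precipitation and proteolysis. Intact p62 eluting later indicates disruption. Binder-bound p62 in the void means large assemblies survive.
3. Test the degrader on soluble, multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters, scoring red-only puncta and protein loss at 72 h. Include p62 fused directly to the targeting module, which can clear cargo that a disruptive degrader misses. This takes several reporter lines, but separates a limitation of the binder from undegradable cargo.
4. Confirm that clearance depends on p62 and ATG5 using knockouts.

## Choosing a binder

The usual expectation of unchanged or earlier elution is right for monomeric, single-domain proteins. A disruptive binder can also still work for staining fixed cells.

For an abundant target on the mitochondrial surface, go ahead even if the binder disrupts assembly. For sparser targets and other clustered cargo, test the actual target, because the required density isn't established. For soluble cargo, check assembly, and if it is disrupted, first try a binder that preserves both assembly and ubiquitin binding.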